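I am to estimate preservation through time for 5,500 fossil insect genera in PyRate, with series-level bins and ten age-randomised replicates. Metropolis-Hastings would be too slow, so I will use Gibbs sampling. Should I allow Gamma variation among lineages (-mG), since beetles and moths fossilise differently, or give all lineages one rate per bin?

Either way, I would be judging each chain by its own steadiness, and anything fixed throughout a run escapes that test. Some attention scores are consistent within a sitting yet shift a week later, probably because a passing state colours the whole sitting.

My sitting is a chain. With large marine datasets, Gibbs plus -mG can yield steady replicates with widely different rates, probably through poor mixing. For insects I can only suspect it, but I could mistake errors in either direction for dating uncertainty.

I'll omit -mG, declare the simplification, and overlay the replicates bin by bin before pooling. If they diverge, independent chains on identical ages should separate sampling trouble from dating. I'll also run both samplers on a subset, where their estimates should nearly coincide.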